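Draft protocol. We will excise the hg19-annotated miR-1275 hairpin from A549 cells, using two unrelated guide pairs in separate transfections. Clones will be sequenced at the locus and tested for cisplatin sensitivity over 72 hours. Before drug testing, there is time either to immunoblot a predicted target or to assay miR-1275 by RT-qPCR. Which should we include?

Comments. Off-target cutting is adequately covered by the unrelated guide pairs. Less secure is the address of so short a product, taken from an unfinished reference. Anything made in the missing regions gets credited to whichever match remains, and may outlast its removal.

Besides its chromosome 6 annotation, miR-1275 matches transcribed ribosomal repeats that hg19 largely lacks. If they contribute, you could underestimate its effect on drug response, and an unchanged immunoblot would not distinguish surviving RNA from a wrongly predicted target.

Include the RT-qPCR, as a correct deletion may leave another source intact. Published evidence points both ways: the repeats are transcribed, yet deletion can abolish the signal in MCF-7 cells. Check A549 as follows.

1. Search a telomere-to-telomere assembly with the mature sequence, recording matches as possible sources only.
2. Measure mature miR-1275 in every confirmed clone and in parental cells.
3. Run a synthetic RNA pool without miR-1275 as the blank.
4. Label clones negative only if they reach that blank, and report any residual level beside the cisplatin result.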